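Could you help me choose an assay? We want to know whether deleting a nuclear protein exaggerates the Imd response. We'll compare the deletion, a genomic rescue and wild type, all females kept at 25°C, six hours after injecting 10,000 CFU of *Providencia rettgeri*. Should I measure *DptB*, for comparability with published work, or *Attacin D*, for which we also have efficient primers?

A stray background mutation would be most people's concern, but your rescue line will test for that.

What decides it is that your baseline is itself a vigorous response. A gauge can be excellent at showing that something has switched on and useless at showing that it has gone too far, because the normal response already takes up its scale. That is probably what happens to Diptericins in this infection, although it hasn't been proved. With *DptB*, all three lines could look alike even if the deletion removes an important restraint.

Choose *Attacin D*. Under your conditions, Diptericins can show nothing when Pirk or Pickle is lost, yet *AttD* can climb beyond infected wild-type levels. It also depends on Imd alone in this infection. That matters for a nuclear protein, which might, like Pickle, repress only transcription driven by Relish alone. Toll input to a transcript can cover up such an effect, and which transcripts receive it changes with the challenge.

Calculate 2^(−ΔΔCt) relative to infected wild type, and collect unchallenged flies of all three lines. Keep *DptB* as an induction control if you like, without requiring it to agree. Not every lab sees the same pattern, so add a *pirk* mutant, and trust a negative *AttD* result only if that mutant comes out above wild type.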